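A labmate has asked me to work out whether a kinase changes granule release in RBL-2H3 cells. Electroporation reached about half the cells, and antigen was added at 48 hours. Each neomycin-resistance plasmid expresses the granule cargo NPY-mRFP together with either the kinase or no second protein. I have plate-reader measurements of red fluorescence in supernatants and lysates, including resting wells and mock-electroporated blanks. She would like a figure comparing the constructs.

A whole-well release value sums the contributions of all cells containing the measured cargo. For an endogenous enzyme such as β-hexosaminidase, that means every cell, so untransfected neighbors dilute a construct's effect. That is when I would want G418 at 0.6 mg/ml between hours 24 and 48, which can turn a half-positive RBL-2H3 culture into one approaching 90%.

Here the cargo is NPY-mRFP, encoded on the same plasmid as the kinase. Cells without the plasmid still degranulate, but they have no red protein to release. Both the released signal and the total therefore come from transfectants already, and removing the other cells would not enlarge the difference.

I can proceed with the data as collected. I will subtract the appropriate mock blanks and calculate supernatant fluorescence over combined supernatant and lysate fluorescence. The figure will show resting and stimulated release for both constructs, with one point per independent electroporation. I will compare their antigen-induced increases without any adjustment for transfection efficiency.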